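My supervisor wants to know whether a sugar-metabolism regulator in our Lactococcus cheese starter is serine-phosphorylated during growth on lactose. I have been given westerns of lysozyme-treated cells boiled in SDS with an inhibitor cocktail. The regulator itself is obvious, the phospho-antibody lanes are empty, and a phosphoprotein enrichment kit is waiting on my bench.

The kit can wait, since it cannot recover whatever extraction has already lost. Boiling in SDS sometimes silences a phospho-band while the protein remains visible, even with inhibitors. That is poorly established beyond one yeast site, but checking is cheap.

I will halve a culture, prepare one half as before, and break the other with glass beads in cold Triton buffer with inhibitors, loading it unheated. Then I will probe equal amounts side by side with both antibodies. A phosphatase-sensitive band only in the bead lane would point to our preparation as the cause of the blanks.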